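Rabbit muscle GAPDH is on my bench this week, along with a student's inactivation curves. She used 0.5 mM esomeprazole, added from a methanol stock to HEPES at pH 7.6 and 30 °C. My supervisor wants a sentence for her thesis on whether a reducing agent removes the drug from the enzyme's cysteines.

Nothing here acidified the drug, so I cannot assume a disulfide. Cysteine may instead attack benzimidazole C2, giving a thioether that DTT cannot cleave. That structure is tentative, and GAPDH needs its own test. I will add 5 mM DTT at about 75%, 50% and 20% activity, alongside a DTT-free reaction. Leveling off means that the drug was quenched, while climbing means reversal. I will also run Ellman's assay on spun, desalted protein before and after reduction. If activity and thiols both stay down, our sentence will say "resistant to DTT".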